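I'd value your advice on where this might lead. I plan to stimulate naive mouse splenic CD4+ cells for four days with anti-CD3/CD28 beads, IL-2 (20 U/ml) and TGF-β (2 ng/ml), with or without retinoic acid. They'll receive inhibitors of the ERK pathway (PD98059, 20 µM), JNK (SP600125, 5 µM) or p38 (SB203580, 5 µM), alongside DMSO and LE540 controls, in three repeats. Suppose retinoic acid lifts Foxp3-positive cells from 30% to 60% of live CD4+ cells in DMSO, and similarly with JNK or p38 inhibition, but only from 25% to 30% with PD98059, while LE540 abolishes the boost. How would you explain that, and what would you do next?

I'll follow the signal from retinoic acid to the final percentage. It enters cells and binds its nuclear receptors, and LE540's effect supports that route. Some will be oxidized or lost to light, but I'd expect similar losses across wells. PD98059 then shrinks the boost from 30 points to five while barely changing baseline induction.

Each naive cell can then express Foxp3, stay negative, divide or die, and the live gate leaves the dead behind. Could PD98059 simply impair activation or alter who survives? General suppression should also cut the TGF-β baseline substantially, yet that only falls from 30% to 25%. Selective loss would have to remove roughly 70% of the positive cells specifically in retinoic acid cultures, which seems unlikely and would show in absolute counts.

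I also wonder where else the inhibitor goes. At 20 µM, PD98059 can antagonize the aryl hydrocarbon receptor, which influences Foxp3. That is worth checking, but it would have to carry nearly the whole retinoic acid boost while contributing little at baseline, so I favour MEK as the relevant target.

My reading is that retinoic acid enhances Foxp3 induction through its receptors and needs MEK–ERK activity, with no evident need for JNK or p38. ERK could be permissive without being activated by retinoic acid. Next I'd confirm with an unrelated MEK inhibitor such as PD0325901, titrated against phospho-ERK, while recording counts and Foxp3 per division. Then I'd measure phospho-ERK with and without retinoic acid and LE540, and test whether the induced cells suppress.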